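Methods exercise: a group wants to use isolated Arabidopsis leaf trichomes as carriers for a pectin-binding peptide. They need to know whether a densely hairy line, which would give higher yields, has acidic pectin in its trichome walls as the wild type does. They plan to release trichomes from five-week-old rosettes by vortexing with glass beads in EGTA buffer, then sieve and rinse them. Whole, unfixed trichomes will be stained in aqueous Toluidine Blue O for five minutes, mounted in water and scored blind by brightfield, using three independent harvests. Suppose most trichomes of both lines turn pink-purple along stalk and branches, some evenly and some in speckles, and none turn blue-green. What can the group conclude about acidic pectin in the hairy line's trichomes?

The group's question is whether acidic pectin is present, and the material being stained is the same isolated trichome they would use as a carrier. Toluidine Blue O turns pink-purple when its molecules stack on closely spaced negative charges. In a plant wall, those are chiefly the free carboxyl groups of pectin, so colour along the stalk and branches is the expected positive result.

The isolation deserves a thought, because EGTA removes calcium and can release some pectin. That would tend to weaken staining, however, and the trichomes stained anyway. Removing calcium may expose existing carboxyl groups, but it does not create them. Some loss of methyl esters during handling is possible, yet any resulting acidic pectin would still belong to the carrier as prepared.

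Could something else supply the colour? Nucleic acids in unfixed cells can take up the dye, but they would be expected to mark the nucleus or cytoplasm, and are a poor explanation for pink along most whole trichomes. Stray leaf debris is also unlikely to give that distribution after sieving and rinsing, across three harvests. Acidic xylan could contribute, but pectin is the likelier main source in this wall.

The speckles need not indicate a defect. Surface papillae, uneven cuticle permeability and bead abrasion could all make staining patchy, and both lines show the pattern. The absence of blue-green merely means that this stain revealed no obvious lignin or similar phenolics, which does not undermine the pink signal.

The group can reasonably conclude that the hairy line's isolated trichomes contain acidic pectin accessible to the dye, as the wild type's do, and can move ahead with that line. The one precaution is to keep the claim qualitative, since matching colour does not establish equal pectin content or equal binding of a larger peptide. I am quite confident in that reading, and would not ask for another staining experiment to support it.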